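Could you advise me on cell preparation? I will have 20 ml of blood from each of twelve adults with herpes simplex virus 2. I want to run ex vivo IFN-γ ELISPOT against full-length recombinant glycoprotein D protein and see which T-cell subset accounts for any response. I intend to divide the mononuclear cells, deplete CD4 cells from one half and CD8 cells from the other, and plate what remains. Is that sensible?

Yes. Two depletions waste scarce blood when the antigen is a pool of roughly 18-residue peptides from this virus, because CD8 cells can then be assayed on their beads and one separation serves both subsets. Your antigen is an intact protein, which needs uptake and processing. Depletion leaves the antigen-presenting cells in the well to do that work.

Split each sample, remove one subset from each half and discard the beads. Confirm depletion by flow cytometry, then plate equal starting-cell equivalents with protein and with negative and positive controls. Go ahead with your design.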